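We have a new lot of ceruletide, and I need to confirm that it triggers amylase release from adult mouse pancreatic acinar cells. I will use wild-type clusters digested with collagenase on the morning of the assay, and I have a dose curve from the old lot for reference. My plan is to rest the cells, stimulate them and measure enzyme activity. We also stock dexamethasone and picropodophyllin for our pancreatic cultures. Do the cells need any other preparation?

Acinar cells lose much of their enzyme expression when expanded as duct-like organoids, and their response to differentiation drugs depends on that state. Expanded cultures need dexamethasone and picropodophyllin during days 0–4 only, since longer exposure holds back the later rise in Amylase and Cpa1. Your clusters come out of the mouse on the day of the assay and still have their acinar identity. They need no drug pulse, and dexamethasone can actually lower Ptf1a in fresh acini. Go ahead as you planned.

1. Prepare oxygenated HEPES-buffered physiological saline at pH 7.4 with calcium, glucose, amino acids, 0.1% BSA and 0.1 mg/mL soybean trypsin inhibitor.
2. Digest the pancreas, disperse it gently with wide-bore tips, then filter and wash. Keep the clusters intact, because damaged cells leak amylase.
3. Rest the acini for 30 minutes at 37 °C, resuspend them in fresh buffer and divide them evenly. Save supernatant from one aliquot as the time-zero background.
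4. Add vehicle or ceruletide from 1 pM to 10 nM in triplicate. Run the old lot alongside if any remains, since preparations vary.
5. Incubate for 30 minutes at 37 °C. Chill, spin gently, collect the supernatants and lyse the pellets.
6. Measure amylase in both fractions within the linear range of the assay, correcting for volume and dilution.
7. Calculate percent release as 100 × (supernatant activity − time-zero activity) / (supernatant activity + pellet activity).
8. Plot release against log concentration, and repeat with acini from other mice.

Expect release to rise to a peak and then decline at supramaximal doses, which is normal for ceruletide. High release with vehicle usually points to rough isolation. If both lots peak at a similar concentration and height, the new one is fit for use.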